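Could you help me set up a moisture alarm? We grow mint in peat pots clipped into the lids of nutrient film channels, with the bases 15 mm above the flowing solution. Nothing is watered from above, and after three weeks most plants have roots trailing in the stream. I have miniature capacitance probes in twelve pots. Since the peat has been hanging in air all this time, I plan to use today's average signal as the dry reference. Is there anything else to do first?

Check the roots before calling any of those pots dry. Surface tension draws wet roots together, and the channels between them lift solution. As few as three clinging across your gap can hold peat above 70% water by volume, even if it was dry before they crossed. Your reference could therefore include nearly saturated pots.

Record gap and pot height, and look along the channel without raising the lid, since lifting roots can create bundles. Classify each pot as having no roots in the stream, separate roots, or a continuous wet bundle. Expect the first class to dry, possibly below 30%, and the last to hold roughly 70% or more. The middle class needs measuring.

Read the probes, then oven-dry peat from each class. Calibrate against percent water, calculated as 100 × grams lost / pot volume in cubic centimetres. Include newly transplanted pots, and report counts and moisture by class.

These expectations rest on limited observations, so check them in mint by separating a few bundles and seeing whether those pots dry relative to undisturbed neighbours.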